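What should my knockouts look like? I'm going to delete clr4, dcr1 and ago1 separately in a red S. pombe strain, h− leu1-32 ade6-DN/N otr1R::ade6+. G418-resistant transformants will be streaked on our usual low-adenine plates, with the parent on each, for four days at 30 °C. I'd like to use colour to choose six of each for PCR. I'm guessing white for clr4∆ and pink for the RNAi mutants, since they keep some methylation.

Best answer: Most people would worry that excess adenine might wash out the colour, but the parent on each plate will reveal that.

I'd be more careful about predicting a shade directly from molecular severity. A reporter tells you about its own site, through a chain of steps that the rest of the genotype can alter. Fully releasing it needn't produce the most extreme appearance possible.

Your RNAi mutants should keep some H3K9 methylation at native repeats, but they lose it at the reporter, just as clr4∆ does. All three may well be pink. If you insist on white for clr4∆, you could throw away correct deletions, or decide that the transformation failed.

The detail to watch is your endogenous allele. The "white" clr4∆ that people describe is typical of ade6-m210, while with ade6-DN/N it can be distinctly pink. A whiter colony isn't a more complete knockout. Such colonies can come from silencing of the pigment gene ade5, or from chaperone or transcription defects, though nobody knows why those are paler.

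Results aren't uniform across labs, so check the shade on your plates. Borrow a verified clr4∆ with the same reporter and ade6-DN/N, grow it alongside for the four days, and choose transformants that match. If you can't get one, include pinks in your first PCRs and use a confirmed deletion as your colour standard.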